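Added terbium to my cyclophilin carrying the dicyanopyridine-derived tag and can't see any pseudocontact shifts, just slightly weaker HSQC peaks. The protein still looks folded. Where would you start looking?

I'd start with an intact mass, because my best bet is an incompletely assembled tag. That leaves terbium loose in solution, where it can weaken peaks without giving measurable shifts. These are the causes I'd consider, in order.

1. The chelator is unfinished, which is likely if you assembled it with dilute cysteine or little salt, as either slows the condensation. Expect +127 Da for dicyanopyridine and a further 208 Da for two cysteines. If you find one addition or none, remove terbium with EDTA, desalt, and treat for 30 minutes at 25 °C with 0.5 M cysteine, 300 mM NaCl and 10 mM TCEP, adjusted to pH 7.5, then recheck the mass. Unmodified protein needs reducing and tagging again. Look for multiple tags too, since cyclophilins have native cysteines.

2. The metal isn't reaching the tag. Phosphate, EDTA, citrate and large amounts of leftover cysteine all compete. If the mass is right, exchange into 20 mM MES or HEPES at pH 6.5 to 7 and titrate fresh terbium in steps of 0.2 equivalents to about 0.6. Much more adds broadening and can precipitate the protein.

3. The shifted peaks are there but weak. With partial loading and slow exchange, the original peaks lose intensity while their partners appear elsewhere, broadened and sometimes folded. Lower the contours now, as that costs nothing, then try more scans and wider spectral widths. Thulium usually gives smaller shifts and less broadening, making partners easier to find.

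4. The tag is too mobile, so the shifts average away. This rarely removes them entirely, but suspect it if the mass is right and peaks vanish around the site without others moving. Rebuilding on fresh protein with penicillamine may help, as may moving to a rigid helix.

While waiting for the mass, map the intensity losses onto the structure. A fairly uniform drop suggests partial loading, once you've allowed for dilution, whereas losses around acidic patches suggest stray terbium. If a complete tag in clean buffer still gives nothing, try a preloaded DOTA tag at the same site, which removes the uncertainty over loading.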